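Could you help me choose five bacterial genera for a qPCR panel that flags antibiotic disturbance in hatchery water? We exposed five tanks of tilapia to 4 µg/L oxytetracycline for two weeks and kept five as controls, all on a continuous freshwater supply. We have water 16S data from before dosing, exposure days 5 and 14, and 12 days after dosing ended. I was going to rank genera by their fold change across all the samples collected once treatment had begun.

Establish which dates show disturbance before ranking anything. At low doses, water can take two weeks to shift and can resemble controls within a week of washout, even while skin remains altered. Pooling all three dates could dilute your best markers.

For each date, run PERMANOVA on Bray–Curtis dissimilarities at equal depth against same-day controls, and check that treated-to-control distances exceed control-to-control and baseline distances. Rank genera only on dates that clearly diverge, most likely day 14, and omit ambiguous dates. The timing evidence is thin, so let your own comparisons decide.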